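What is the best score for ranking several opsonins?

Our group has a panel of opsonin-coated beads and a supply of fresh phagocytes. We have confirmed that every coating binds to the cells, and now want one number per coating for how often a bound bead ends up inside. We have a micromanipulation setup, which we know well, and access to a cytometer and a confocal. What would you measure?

The customary choice is to present beads by micropipette and count successes, but that can erase real differences. Held neutrophils readily take both IgG and C3b beads, whereas suspended ones leave many bound C3b beads outside. Handling or prolonged contact might be responsible, but the cause is not established.

Measure protection from quenching after free mixing instead. Use beads covalently tagged with an Atto647 oligonucleotide, with unopsonized controls and matched coating densities below the uptake plateau. Shake around ten per cell for 10–25 minutes at 37°C in serum-free medium. Split on ice, add either buffer or 1 µM final complementary BlackBerry Quencher oligonucleotide, and fix after ten cold minutes.

Your number is (Q/U − r)/(1 − r). Q/U is the quenched-to-unquenched ratio of background-subtracted mean fluorescence across all the cells, and r is that ratio for separately gated free beads. This assumes that the dye stays equally bright inside. Don't substitute percent positive, which one swallowed bead can sustain. Compare within donors, check location on the confocal, and save micromanipulation for asking how engulfment proceeds.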